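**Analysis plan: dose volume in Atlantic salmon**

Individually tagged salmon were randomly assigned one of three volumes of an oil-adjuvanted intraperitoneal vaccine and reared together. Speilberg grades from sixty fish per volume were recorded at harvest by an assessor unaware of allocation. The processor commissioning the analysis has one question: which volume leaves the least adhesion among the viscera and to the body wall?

The Speilberg grade will be the primary outcome. That scale can mislead when low values are taken as evidence of general safety, particularly in rainbow trout given water-based vaccines, where pigment or abdominal fluid can occur with few adhesions. Here the question concerns adhesions themselves, which the scale was developed to grade in salmon. The existing records are therefore suitable, and no additional scoring or histology is required.

For each volume, we will tabulate the number of fish at every grade from 0 to 6 and give the median and interquartile range. Fish with unreadable tags will be listed and excluded from group comparisons.

Because grades are ordinal, we will compare volumes with a Kruskal–Wallis test corrected for ties. If it is significant at 0.05, Dunn's tests with Holm adjustment will identify which pairs differ. A nonsignificant result will not be treated as proof of equivalence.

The report will state which volume, if any, produced milder adhesions at harvest, with the grade distributions showing the size of the difference.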